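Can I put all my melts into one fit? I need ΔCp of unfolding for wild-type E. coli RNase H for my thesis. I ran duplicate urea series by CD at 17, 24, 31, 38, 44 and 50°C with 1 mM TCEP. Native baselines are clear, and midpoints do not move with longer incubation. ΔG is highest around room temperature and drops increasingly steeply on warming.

A hasty fit for this protein can give a ΔCp that is too low, if it includes melts below 15°C. In that range the wild type's apparent ΔG flattens out, even with TCEP, which reduces the curvature from which ΔCp is calculated. Your lowest temperature is 17°C, though, so none of your data fall there. Go ahead and use all six temperatures.

Convert to kelvin and run ordinary nonlinear least squares on ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Let all three parameters float: ΔCp, the temperature of greatest stability Ts, and the unfolding enthalpy at that temperature, ΔHs. Keep the 17°C pair, since it anchors the cool side and dropping it would cost precision.

For error bars, resample the replicates at each temperature with replacement and refit many times. Look over the residuals as you would for any regression. Then quote ΔCp with its interval and state that it was determined over 17–50°C.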